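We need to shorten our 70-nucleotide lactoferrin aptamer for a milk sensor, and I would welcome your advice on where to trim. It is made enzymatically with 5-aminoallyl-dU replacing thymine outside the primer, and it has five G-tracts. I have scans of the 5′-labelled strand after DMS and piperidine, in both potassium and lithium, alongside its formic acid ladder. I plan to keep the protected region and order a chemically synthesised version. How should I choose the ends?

Your boundaries depend on numbering the gel with aminoallyl-dU (X) included, because it yields bands in both reactions. Treating it as silent thymine moves your DMS assignments one guanine toward the 3′ end for every X passed. You could then trim away an essential 5′ tract.

First, match the ladder to A+G+X and the DMS lanes to G+X, working outward from a distinctive cluster. Identify shared bands from the sequence and confirm that the resolved band count fits.

Next, subtract background, normalise to lane totals, and evaluate 1 − (potassium intensity / lithium intensity) at each true guanine. Do not discard a tract because an X beside it stays dark.

Then retain all protected tracts, their intervening loops and a few flanking residues, and test the shortened molecule for binding.

X cleavage has only limited, qualitative support, so resolve any doubtful boundary with a thymine copy, which should lack those bands. Your synthetic version will probably cleave at X too, but confirm that when you footprint it.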